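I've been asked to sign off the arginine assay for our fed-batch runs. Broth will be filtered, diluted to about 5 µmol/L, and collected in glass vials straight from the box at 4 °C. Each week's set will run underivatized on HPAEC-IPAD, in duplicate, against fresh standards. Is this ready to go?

Our only evidence of identity will be a position, and arginine's is at the very start of the run, where anything barely retained emerges. Substances that arrive together get counted as the one we expected. I remember this from the protein LC3B, whose lipid-linked form can share a gel band with a soluble intermediate, inflating the yield.

So what else could be in my peak? Broth components, certainly, but also anything from the container. I'd have guessed that glass would adsorb arginine, yet unwashed vials add a co-eluting signal, even to pure water. On limited evidence, expect roughly 0.6 µmol/L when fresh and 2.5 after a refrigerated week. Our oldest samples could read about half too high, and fresh standards can't cancel that growth.

It isn't ready. I'll move samples, standards and blanks into polypropylene, then inject water from both vial types, fresh and after seven days. For a bias below 5% at our dilution, the stored blank must read under 0.25 µmol/L.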